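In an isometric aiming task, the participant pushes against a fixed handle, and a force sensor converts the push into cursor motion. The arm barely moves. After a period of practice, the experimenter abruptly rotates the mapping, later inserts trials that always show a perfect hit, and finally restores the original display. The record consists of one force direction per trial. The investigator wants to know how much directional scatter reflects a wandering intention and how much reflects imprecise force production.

It is tempting to assign each source one fixed variance. However, the fast component of adaptation appears to become noisier as it grows. A fit that forbids this can miss most of the fast planning variance and overstate execution variance, with almost no change in the mean learning curve.

Begin by building that growth into the model:

```
y = cᵀx + v;  Var(v) = σ²
x_next = Fx + bu + gv + w
Cov(w) = Q = diag(s², s² + κ²x_f²)
```

Here y is force direction, x contains the slow and fast states, c = [1, 1]ᵀ, u is required compensation, and b contains error sensitivities. Let A be the diagonal retention matrix and q the anticipated fraction of execution noise, fitted between zero and one. Ordinary feedback gives F = A − bcᵀ and g = (q−1)b. Guaranteed hits give F = A, g = qb and u = 0.

Next, maximize each person's likelihood. Given predicted state mean m and covariance P, y is normal with mean cᵀm and variance S = cᵀPc + σ². Update with:

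```
K = (FPc + gσ²)/S
m_next = Fm + bu + K(y − cᵀm)
P_next = FPFᵀ + Q + σ²ggᵀ − SKKᵀ
```

Substitute m_f² + P_ff for x_f², and use K = 0 for unrecorded pushes.

Then fit two alternatives with κ = 0, giving execution variance as σ² or σ² + λ²(previous error)². Compare AIC, but look to the residuals for a clearer distinction. Take data minus the noise-free trajectory, rather than filter innovations. Compute variance and lag-one autocovariance over windows of about 21 trials, average across people, and overlay identically treated simulations. Planning fluctuations survive into the next push, raising early autocovariance. Execution fluctuations elicit opposite corrections, lowering it. Error-dependent execution noise also predicts a sharp variance peak when the display is restored.

If scaling prevails, report σ², s², κ, q and trial-averaged fast planning variance. The supporting evidence is modest and comes from reaching, so verify the pattern on your apparatus, then simulate and refit the competing models to gauge precision and bias.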